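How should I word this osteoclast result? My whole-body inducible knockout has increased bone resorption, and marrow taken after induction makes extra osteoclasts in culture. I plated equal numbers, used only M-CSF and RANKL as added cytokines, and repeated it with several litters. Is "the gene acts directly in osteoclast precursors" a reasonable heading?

Your cultures do not support that heading. The mutant body may have primed or enriched the precursors before harvest, which could explain the complete difference in every litter. Write "Knockout marrow has greater osteoclast-forming capacity", and state that intrinsic action and prior environment remain indistinguishable.

To separate them, take macrophages from uninduced animals and delete in the dish, using 4-hydroxytamoxifen for CreERt2. Check target loss, then differentiate. Claim an intrinsic role only if the increase over vehicle exceeds that in identically treated Cre-negative cells.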